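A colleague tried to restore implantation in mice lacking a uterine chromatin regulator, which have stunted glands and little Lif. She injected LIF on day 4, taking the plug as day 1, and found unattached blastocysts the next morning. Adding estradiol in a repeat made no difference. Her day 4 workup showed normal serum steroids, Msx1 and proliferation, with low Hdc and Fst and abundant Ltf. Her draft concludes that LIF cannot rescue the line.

Low Hdc and Fst alongside abundant Ltf suggest that progesterone had not finished priming these uteri when she injected. Normal steroids, Msx1 and proliferation do not exclude a delay, and estradiol cannot replace the missing priming.

She should repeat the panel on day 5, since such delays have limited evidence behind them. If it then resembles day 4 controls, she should give mutants 50 µg LIF or vehicle intraperitoneally at 09:00 on day 5 and score blue bands and COX2 on day 6. For now, her draft can claim only that day 4 treatment failed.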